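A yeast engineer would naturally assume that two helpful changes are better than one. Yet two enzymes that each raise output when anchored on fat droplets can, anchored together, give less product than the better one alone. They probably compete for the droplets' limited surface.

The general point is that performance measured alone may not survive sharing a resource.

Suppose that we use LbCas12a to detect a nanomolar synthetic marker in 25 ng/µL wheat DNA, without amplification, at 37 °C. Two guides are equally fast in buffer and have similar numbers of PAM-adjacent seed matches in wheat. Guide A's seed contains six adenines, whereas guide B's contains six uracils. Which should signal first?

| Role | Yeast | Detection |
|---|---|---|
| Limited resource | Droplet surface | Loaded Cas12a |
| Intended user | Best enzyme | Marker |
| Competitor | Other anchored enzyme | Wheat decoy sites |
| Loss | Product | Speed |

Both guides may lag, and a late signal could be mistaken for less marker. The engineer can omit a competitor, but ours comes with the sample, so guide choice matters.

Similar match counts don't guarantee a tie. With AsCas12a in random DNA, equally frequent decoys slow different guides by severalfold different amounts, for reasons not yet proven. Purine-rich, low-GC seeds tend to resist best, and uracil-rich seeds worst. A is therefore the better bet, but only a suspicion for this ortholog and genome.

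Shortlist guides with five or more purines and little GC in the first eight spacer bases, also checking for matches in abundant wheat repeats. Run triplicates with and without wheat DNA, subtract no-target controls, and divide the half-time with background by that without. If the trend transfers, A's ratio should be smaller. Choose whichever is faster in wheat DNA.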